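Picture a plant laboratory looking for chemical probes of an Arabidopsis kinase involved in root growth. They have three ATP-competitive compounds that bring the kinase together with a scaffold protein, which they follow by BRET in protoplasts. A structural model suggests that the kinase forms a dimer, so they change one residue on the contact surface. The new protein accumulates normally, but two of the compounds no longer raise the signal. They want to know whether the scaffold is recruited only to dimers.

A dose-response curve reflects both how much drug is bound and what the bound protein does. A mutation can change either. Even a residue far from the pocket can affect affinity, probably by shifting the kinase's conformation. In BRAF the penalty can be several-fold for one inhibitor class and negligible for another. The evidence there is narrow, and for this plant kinase we would have to find out ourselves.

So step one, the step I most want you to remember, is to measure all three compounds on both purified proteins. Put a europium antibody on the tag, add a fluorescent ATP-site tracer, and watch time-resolved FRET fall as compound displaces it. Ki equals IC50 divided by the quantity one plus tracer concentration over tracer Kd. Which Kd? Each protein's own, because the tracer can feel the mutation too. And keep protein well below the IC50, or different affinities will look alike.

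Step two is to watch dimers in the protoplasts, with kinase-domain BRET, for both proteins at every dose. That third compound may be pulling the mutant together anyway.

Step three is arithmetic. Take mutant over wild type for Ki, dimerization EC50 and recruitment EC50. Look at amplitudes before normalizing. Wherever binding has slipped, dose higher, since the response may lie beyond your last well.

Step four is the verdict. Did binding survive, and did dimers disappear? Then losing recruitment argues for dependence, and keeping it argues against. Did binding weaken? Then a loss is ambiguous unless you demonstrate saturation of both proteins. Even a disproportionately large cellular shift needs evidence of comparable occupancy.

Step five is corroboration. Try a dimer-favoring mutant without compound, and correlate dimerization with recruitment potency across compounds. Agreement suggests that dimers contribute. But without a mutant that passes both controls, you report that necessity is still unknown.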